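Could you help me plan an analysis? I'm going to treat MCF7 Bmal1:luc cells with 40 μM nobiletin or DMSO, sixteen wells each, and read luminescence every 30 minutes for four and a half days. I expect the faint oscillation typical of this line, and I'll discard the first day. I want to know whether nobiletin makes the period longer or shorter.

You will have only three cycles of a faint rhythm, so your choice of estimator could decide the answer. With this line and reporter at 50 μM, after moving-average de-trending, troughs indicate shortening while falling crossings indicate lengthening. Check for that at your dose.

Remove an exponential trend from each raw trace, run an FFT-based rhythmicity test at p < 0.05, and report each group's passing fraction.

Return to the raw data, subtract a 24-hour moving average and smooth over 3 hours. For hours 24 to 96, get periods from a damped cosine and from mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Test each nobiletin-minus-DMSO difference with 10,000 label permutations and Bonferroni correction. Show all five, unaveraged.

If significant effects conflict, rerun with rhythmic wells only, comparing signs and sizes. Should directions then agree, present both analyses as tentative.

Claim a direction when both groups are reliably rhythmic and several estimators significantly agree, with none significantly opposed. If opposition persists or either rhythm is unreliable, report the effect as unresolved.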